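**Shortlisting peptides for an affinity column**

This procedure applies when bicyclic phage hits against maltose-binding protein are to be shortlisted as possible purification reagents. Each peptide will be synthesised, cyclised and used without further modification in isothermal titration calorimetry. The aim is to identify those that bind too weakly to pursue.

1. Note what is being titrated. Fluorescein on a phage-fused C-terminus can weaken apparent binding in polarisation assays a hundredfold or more relative to the N-terminus, though the sole known case is an E. coli PBP3 peptide. These peptides carry no dye, so comparing label positions is unnecessary.
2. Verify concentrations and match buffers, because errors in either distort the fit.
3. Titrate, subtract dilution heats, fit and repeat, so that each affinity is reproducible.
4. Accept well-fitted values as the peptides' own affinities, and remove the weak binders from the shortlist.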